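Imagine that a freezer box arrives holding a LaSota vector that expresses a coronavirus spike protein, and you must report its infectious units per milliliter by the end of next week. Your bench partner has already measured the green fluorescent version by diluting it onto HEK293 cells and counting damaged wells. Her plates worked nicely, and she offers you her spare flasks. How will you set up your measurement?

Use adherent Vero cells in serum-free VP-SFM instead. Your count includes only infections you can see, and her reporter cannot tell you what your vaccine will look like. On HEK293, it may leave just a lone rounded cell here and there, so you undercount. On DF-1, you may see nothing whatever. On Vero, score aggregates and broken monolayers against trypsin-matched mocks on days four and seven. This preference has only modest evidence behind it, and medium matters too, so confirm it side by side with the spike construct itself.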